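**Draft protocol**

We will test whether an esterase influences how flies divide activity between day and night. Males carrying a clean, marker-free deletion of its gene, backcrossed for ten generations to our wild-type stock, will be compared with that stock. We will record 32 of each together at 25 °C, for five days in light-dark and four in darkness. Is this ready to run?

**Comments**

Genetic background is the obvious worry, but ten backcrosses deal reasonably with that.

The design resembles those comparing an added agent with nothing, where the load itself can produce a phenotype. In tim-Gal4 overexpression, even unrelated proteins can shift day/night activity, so parental controls alone can mislead. That requires one group to be making an extra protein. Your flies carry a deletion and express nothing additional, so the matched wild type is the appropriate control. Go ahead:

1. Load age-matched males, interleaving the genotypes across monitors.
2. Calculate (D − N)/(D + N) for each fly from mean day and night activity.
3. Compare deletion with wild type separately for each lighting condition, inspecting day and night activity individually too.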